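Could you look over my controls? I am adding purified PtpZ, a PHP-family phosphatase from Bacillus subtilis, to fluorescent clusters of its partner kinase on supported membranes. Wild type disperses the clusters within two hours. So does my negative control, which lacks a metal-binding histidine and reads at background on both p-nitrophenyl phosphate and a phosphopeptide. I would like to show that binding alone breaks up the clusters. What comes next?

First find out whether your negative control removes phosphate from the kinase itself. A histidine mutant can look dead on small substrates and still match wild type on its partner after a long incubation. Protein contacts may support the damaged site, or a slow enzyme may simply have time to finish. How often this happens is unknown.

1. Prepare a second control by changing the catalytic arginine in motif III to alanine. It is the better candidate for complete inactivity, but needs testing too.
2. Combine 5 µg of each variant with 5 µg of phosphorylated kinase in 50 µl containing 1 mM manganese chloride at pH 8. Leave for two hours at 37°C, alongside wild-type, EDTA, and enzyme-free reactions.
3. Blot for phosphotyrosine and total kinase. Normalize their ratio to the enzyme-free reaction, and accept only variants that stay near one.
4. Repeat the imaging with an accepted, properly folded variant.

Dispersal while the kinase remains phosphorylated would support your binding model. If the clusters persist, dispersal probably needs catalysis.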